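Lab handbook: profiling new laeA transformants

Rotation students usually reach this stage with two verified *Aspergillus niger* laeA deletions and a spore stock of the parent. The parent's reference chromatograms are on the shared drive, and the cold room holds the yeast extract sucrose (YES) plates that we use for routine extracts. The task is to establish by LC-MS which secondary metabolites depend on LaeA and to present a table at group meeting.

1. Pour Czapek yeast autolysate (CYA) agar for this job. Our stock YES plates let mutants produce asperrubrol, atromentin and JBIR86, hiding a requirement for LaeA that CYA exposes. That matters far more than the slightly longer peak list on YES.
2. Grow replicate plates of all strains together for seven days at 25 °C without light. This timing works, although it is not a proven optimum.
3. Extract three plugs per plate in ethyl acetate, dichloromethane and methanol, then dry and dissolve in methanol. Equal sampling keeps the areas comparable.
4. Integrate peaks found in any strain, because losing LaeA can also make compounds appear.
5. Require both deletions to agree, since transformation can introduce unrelated changes.
6. Record culture pH, and repeat at controlled pH if it differs. Mutants acidify poorly, which may affect metabolites indirectly.
7. Use YES as a second medium if time permits. The bypass is documented in a single lineage, and this checks it in ours.
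8. Give each medium its own column, because an unchanged peak shows independence only there. Label compounds that no strain makes as untested.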